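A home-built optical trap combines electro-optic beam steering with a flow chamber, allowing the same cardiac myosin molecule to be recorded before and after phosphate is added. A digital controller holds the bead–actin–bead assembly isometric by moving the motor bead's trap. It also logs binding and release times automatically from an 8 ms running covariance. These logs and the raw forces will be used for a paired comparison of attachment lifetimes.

The controller logs release whenever covariance recovers, but under feedback covariance can recover fleetingly with myosin still attached. Thus, logged rate ≈ true rate + false-release rate, and pairing does not restore the true lifetimes.

Actual release unloads the motor bead, so force supplies the missing evidence. It follows that you should erase a logged gap only when it spans less than 2 × 8 = 16 ms and motor-bead force never reaches baseline. Filter and measure the reunited events afterward. The two-window limit is a rule of thumb, so try others too.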